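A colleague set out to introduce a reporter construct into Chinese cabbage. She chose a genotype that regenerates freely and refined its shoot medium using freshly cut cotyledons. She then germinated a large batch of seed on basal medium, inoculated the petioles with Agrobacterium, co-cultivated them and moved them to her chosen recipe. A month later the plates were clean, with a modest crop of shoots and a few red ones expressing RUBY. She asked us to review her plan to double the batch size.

Her medium was chosen on tissue that had never met Agrobacterium. Infection alone can remove a third to two thirds of the shoots, even in a responsive genotype, and can move the best NAA concentration upward. Doubling the batch would carry that loss onto twice as many plates.

The main changes are to treat the donor seedlings before infection and to choose the auxin level on infected explants.

1. Sow sterilised seed on medium with 50 µM tenoxicam, which dampens plant immunity. This may give a third or so more shoots after infection. Keep it out of subsequent media, because adding it with the bacteria or during shoot induction offers no apparent benefit.
2. Cut off the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. Co-cultivate in the dark at 23 °C for three days.
4. Move them to shoot medium with cytokinin, silver nitrate and an antibiotic against the bacteria. Keeping cytokinin fixed, compare the present NAA level with several higher ones. Use about ten explants per plate, at 25 °C with 14 hours of light.
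5. Screen by red colour and leave out kanamycin and hygromycin, which would cost further shoots.
6. Count at 25–30 days. Divide total shoots by explants for regeneration efficiency, and positive shoots by explants for transformation efficiency.
7. Root and genotype the positives, recording their source explants, since neighbouring shoots may share one event.

The support for this timing is narrow and covers one dose, and the culture settings are simply workable ones. Extra shoots also need not mean proportionally more independent lines. Before scaling up, she should compare tenoxicam with solvent alone in three replicates of 50 explants, adding uninfected explants to see what infection costs her genotype.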